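Charged sugar chains make versican, a large molecule of the artery wall, cling to an anion-exchange column. In diseased aorta, however, one end is often clipped off and carries no chains. These fragments wash out early, so an analyst who keeps only the tightly bound fraction underestimates that end.

Particles of the signalling protein BAFF suffer a different fate. Coated with a soluble receptor, they fall out of solution on ice, and nobody knows why. After a cold spin, the liquid holds almost no complex. In each case the target exists, but in a form that sends it into the waste.

Exercise.

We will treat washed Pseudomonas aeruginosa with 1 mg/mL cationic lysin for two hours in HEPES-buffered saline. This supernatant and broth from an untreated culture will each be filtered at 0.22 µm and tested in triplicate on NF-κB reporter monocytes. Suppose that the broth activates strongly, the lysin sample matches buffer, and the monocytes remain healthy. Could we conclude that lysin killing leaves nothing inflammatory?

Solution. The claim concerns everything left by the killing, whereas the measurement concerns one fraction, and a fraction reads low whenever the target prefers the other side of the separation. The membrane stands where the column and the centrifuge stood, and anything caught on it is the counterpart of the early fractions or the pellet. Active remains could thus pass for harmless ones. The broth offers no reassurance, because its stimulants have never met lysin and need not be in the same physical state.

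We could conclude only that the filtrate has no detectable activity. A 0.22 µm filter can eliminate the response to lysin-killed bacteria, possibly because lysin binds their lipopolysaccharide, peptidoglycan and DNA into aggregates. Repeat with unfiltered supernatant and whole lysate, using filtrate only for comparison. Plate 100 µL of each with the lysin neutralized, and require no growth after overnight incubation at 37°C. Resuspend before dosing, and if either spinning or filtering lowers the response, rely on the less processed sample.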